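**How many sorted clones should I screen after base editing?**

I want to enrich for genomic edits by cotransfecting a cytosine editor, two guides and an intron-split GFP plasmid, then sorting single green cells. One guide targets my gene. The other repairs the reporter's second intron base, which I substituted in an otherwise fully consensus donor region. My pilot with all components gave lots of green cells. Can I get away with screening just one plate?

Counting those green cells as edited would overestimate your enrichment and could leave you short of clones. With consensus flanks, a plasmid reporter carrying one donor substitution already fluoresces in many cells, so you may mostly be sorting for transfection.

Change the first intron base too. Two hits should make it dark, and repairing the second base alone should light it up. This rule has been tested narrowly, so check both cloned states without editor. Then sequence your gene in a sorted pool, and divide the clones you need by the estimated fraction of suitably edited cells.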